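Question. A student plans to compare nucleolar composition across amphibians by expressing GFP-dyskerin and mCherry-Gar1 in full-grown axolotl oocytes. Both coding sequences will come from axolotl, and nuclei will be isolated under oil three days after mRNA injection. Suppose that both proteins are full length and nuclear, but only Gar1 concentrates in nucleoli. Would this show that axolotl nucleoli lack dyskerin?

Model answer. A mismatch between species might be the first suspicion, but both proteins are the axolotl's own.

The weakness is that the contents of an old structure are being inferred from the behaviour of newly made protein. The two agree only if the structure is still growing or exchanging that component. A subunit that was installed early and stays in place can be plentiful while its tagged counterpart finds nowhere to bind.

The axolotl's nucleoli will have formed long before injection, so any such error would be towards apparent absence. The student might then announce an evolutionary difference that merely reflects when the protein was supplied. Gar1 does not exclude this, since subunits of one complex need not exchange together.

In full-grown Xenopus oocytes, tagged Gar1 and Nhp2 accumulate in nucleoli, while dyskerin and Nop10 do not detectably do so, probably because their sites are filled and exchange slowly. Dyskerin nevertheless accumulates in Xenopus embryos. For axolotl this is only a suspicion, and it should be tested by injecting the same constructs into one- or two-cell embryos, titrating to the lowest visible dose. Imaging should wait until nucleoli have formed, judged by stage because axolotls develop more slowly. A background-subtracted nucleolar to nucleoplasmic ratio clearly above one would show that the fusion can localise. Staining uninjected oocytes with a validated dyskerin antibody should then reveal whether their nucleoli held it all along.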